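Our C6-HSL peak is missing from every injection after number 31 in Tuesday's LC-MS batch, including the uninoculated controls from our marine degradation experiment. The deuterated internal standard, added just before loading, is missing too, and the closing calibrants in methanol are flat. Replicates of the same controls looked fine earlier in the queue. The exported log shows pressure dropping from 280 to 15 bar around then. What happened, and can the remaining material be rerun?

Most likely a fitting let go or a line split around injection 31. Falling to 15 bar suggests a leak upstream of the column, and degradation in your incubations cannot explain flat calibrants and a missing internal standard. The remaining material should be fine to rerun if it stayed cold and was extracted or acidified.

Start the pump at low flow and check these in order:

- Look for drips or residue at the column inlet, injection valve and needle seat, and remake any leaking connection.
- If everything is dry, look for an empty bottle or air in the pump, then refill and purge.
- If pressure stays low, confirm that the purge valve seals and measure the pump's output. Poor delivery suggests check valves or seals need servicing.

Once pressure holds near 280 bar, inject a blank and three calibrants to confirm retention and response. Rerun everything from the last good QC with fresh calibrants, adding a few early samples to see whether their analyte to internal standard ratios have held.

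Meanwhile, recap the vials and freeze them at −20°C. Unacidified seawater samples are doubtful because the lactone opens at marine pH, and the internal standard cannot correct for losses before its addition. For those, use frozen backups or repeat the incubation.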